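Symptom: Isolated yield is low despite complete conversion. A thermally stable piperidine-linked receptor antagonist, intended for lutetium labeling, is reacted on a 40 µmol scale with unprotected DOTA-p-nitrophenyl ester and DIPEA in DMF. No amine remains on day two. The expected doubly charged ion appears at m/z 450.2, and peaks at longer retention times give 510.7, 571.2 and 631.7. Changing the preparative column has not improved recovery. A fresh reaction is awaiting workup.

Likely cause: The 60.5 spacing between doubly charged ions points to product whose chelator holds one, two or three additional p-nitrophenyl groups. Any column will separate these from the target, so their share of the yield is lost.

Remedy: Cleave them with heat first. Give the untreated reaction mixture 3 hours of stirring at 70 °C, testing a small sample beforehand if stability in warm base is doubtful. Verify that the three late signals are gone and the 450.2 peak has grown, then cool, concentrate and proceed to HPLC.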